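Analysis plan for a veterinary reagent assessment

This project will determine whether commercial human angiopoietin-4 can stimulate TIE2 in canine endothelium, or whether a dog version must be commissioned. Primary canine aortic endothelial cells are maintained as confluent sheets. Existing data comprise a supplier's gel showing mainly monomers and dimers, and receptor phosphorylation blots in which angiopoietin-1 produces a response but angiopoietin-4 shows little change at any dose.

The primary endpoint will be the ratio of phosphorylated to total TIE2 within intercellular junctions. Blots will describe overall strength only, since activation confined to a small junctional pool can vanish in a whole-cell extract and mimic species restriction.

Confluent coverslips will receive vehicle, angiopoietin-1, angiopoietin-2 or an angiopoietin-4 titration beginning at a few hundred ng/mL. After one hour, they will be fixed, labeled for nuclei, TIE2 and the phosphosite corresponding to human Tyr992, and imaged at constant settings below saturation.

A blinded analyst will delineate several hundred randomly sampled junctions per condition without access to the phospho channel. Each will be scored as (phospho − background)/(total − background). Experiment means from at least three independent runs will serve as replicates, with vehicle variability indicating the smallest detectable increase.

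A reproducible elevation will establish activity. A finding of inactivity will require negative imaging with working controls.

Support for this readout comes from a few ligands in TIE2-overexpressing human cells, and no standard cutoff exists. Canine staining must therefore respond to angiopoietin-1 and diminish after TIE2 knockdown.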